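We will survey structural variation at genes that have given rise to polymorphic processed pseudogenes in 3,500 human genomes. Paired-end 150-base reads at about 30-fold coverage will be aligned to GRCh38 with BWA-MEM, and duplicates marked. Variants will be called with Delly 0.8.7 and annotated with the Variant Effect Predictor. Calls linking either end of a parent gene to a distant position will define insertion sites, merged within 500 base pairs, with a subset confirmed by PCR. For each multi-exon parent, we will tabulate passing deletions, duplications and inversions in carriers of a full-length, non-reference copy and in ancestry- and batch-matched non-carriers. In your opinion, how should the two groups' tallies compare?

At first sight the tallies should be similar, since inserting a processed copy elsewhere leaves the parent gene intact, and the groups are matched for ancestry and batch.

However, the copy is absent from GRCh38, so its reads will align to the parent. Those crossing exon junctions will appear as split reads and overlong pairs that skip an intron, which is just the evidence Delly uses to call a deletion. A heterozygous copy supplies roughly 15-fold coverage, ample for passing calls. Only carriers have these reads, so matching cannot cancel the effect, and PCR of insertion sites does not test it.

Carriers will therefore show a large excess of spurious deletions, up to about one per intron, which may be annotated as damaging splice variants. Duplications and inversions should be broadly similar, apart from occasional calls arising from the insertion itself. Flag deletions whose breakpoints match splice junctions, confirm that intronic depth remains normal, and exclude them before comparing. The remaining tallies should then be much alike.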